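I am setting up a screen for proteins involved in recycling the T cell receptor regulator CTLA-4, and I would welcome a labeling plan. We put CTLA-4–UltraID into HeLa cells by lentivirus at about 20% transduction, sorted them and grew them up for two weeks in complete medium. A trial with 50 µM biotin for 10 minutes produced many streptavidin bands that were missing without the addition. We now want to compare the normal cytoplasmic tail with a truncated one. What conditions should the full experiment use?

Stay with the conditions from your trial. UltraID sometimes needs far more biotin and time, around 500 µM for 2 to 16 hours, when it is working inside primary human T cells that have been activated and expanded. That concern follows the cells being labeled. Yours are HeLa, and they already respond to the standard pulse, so a longer one would sacrifice time resolution and might collect more bystanders.

Check that the two CTLA-4 fusions are expressed at similar levels. Grow independent replicates of each in complete medium, together with untransduced cells and a control carrying UltraID on an inert protein of about the same size. Add 50 µM biotin for 10 minutes at 37°C, leaving parallel dishes untreated. Move the dishes onto ice, rinse several times with cold PBS, lyse and capture on streptavidin beads, reserving some input lysate.

In the analysis, first confirm that known CTLA-4 partners stand out against the control fusion. Then ask which proteins consistently drop away when the tail is shortened.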